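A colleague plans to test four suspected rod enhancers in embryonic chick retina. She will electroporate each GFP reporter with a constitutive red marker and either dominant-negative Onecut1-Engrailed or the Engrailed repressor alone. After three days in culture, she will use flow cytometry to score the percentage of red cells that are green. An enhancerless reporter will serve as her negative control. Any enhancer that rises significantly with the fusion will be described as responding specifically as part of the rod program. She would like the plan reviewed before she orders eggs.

Add two or three enhancers from different unrelated cell types, and run them beside the candidates under both effectors. In chick retina this fusion lifts several reporters about 2- to 4-fold, including the bipolar-cell Chx10 enhancer. A significant threefold rise could therefore pass her test without saying anything particular about rods. Her enhancerless reporter will stay essentially silent either way and give no warning.

Chx10 is a sensible first reference, but she needs more than one, because some reporters stay flat. Each should share the candidates' backbone and give countable signal at harvest. For every reporter, she should divide the mean percentage with the fusion by the mean with the repressor alone.

Flat references would let her original comparison stand. If they disagree, she should test her most important candidate with an independent Onecut1 knockdown. If they rise together, a first thing to try is dividing each candidate's fold change by theirs. A confidence interval wholly above 1 shows a larger rise, which implies specificity only if the candidate shares their background. Any candidate that merely matches them should be reported without the word "specific."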